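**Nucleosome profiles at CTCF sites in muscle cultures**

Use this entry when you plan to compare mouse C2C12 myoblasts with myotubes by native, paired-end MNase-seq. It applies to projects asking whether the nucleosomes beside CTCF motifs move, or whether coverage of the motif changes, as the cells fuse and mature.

1. **Always plot fragment length against distance from the motif first.** CTCF sites can give central fragments of roughly 122–137 bp, which a 130–200 bp filter partly counts as nucleosomes.

2. **If they overlap, start with 162–188 bp for the flanks.** Confirm that the arrays separate from the center, and tune the limits to your plot. These sizes are borrowed from averages for one human iPSC line and its neural progenitors, and may not fit muscle.

3. **Keep a separate central track.** The raised cutoff loses core-length reads, so an apparently vacant motif could still hold a fragile nucleosome.

4. **Run H3 ChIP on light and heavier digests, plus CTCF ChIP, at both stages.** Different labs' results favor different central particles. Digestion-sensitive H3 suggests a fragile nucleosome, while CTCF without H3 supports a footprint.

5. **Report according to the plot.** Use the standard filter if nothing central enters it. Otherwise show both tracks, and claim CTCF loss only with ChIP support, because a fading center between intact arrays does not establish it.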